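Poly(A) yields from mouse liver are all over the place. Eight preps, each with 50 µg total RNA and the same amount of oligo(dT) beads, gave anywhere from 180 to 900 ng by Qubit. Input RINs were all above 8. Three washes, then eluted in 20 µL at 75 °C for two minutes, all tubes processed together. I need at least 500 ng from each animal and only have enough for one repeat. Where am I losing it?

My best bet is elution. With eight tubes handled together, the later ones cool before you remove the eluate, letting mRNA rebind. Check whether yield fell with processing order.

These are the causes I'd address, likeliest first:

1. RNA is staying on the beads. Leftover salt encourages rebinding, so finish with a low-salt wash and remove every drop without drying the pellet. Heat tubes individually, transfer straight to the magnet and collect immediately. Elute twice with 20 µL.
2. Capture is uneven. Resuspend the beads before each aliquot, denature the RNA at 65 °C for two minutes, chill, then bind for ten minutes with rotation.
3. The high yields include rRNA. Compare your highest and lowest eluates on a Bioanalyzer. Recovery of 1 to 2% is normal, so 500 ng leaves little margin.

Before using your repeat, re-elute any saved beads from the poor preps and, separately, incubate their unbound fractions with fresh beads. Whichever returns the missing RNA identifies the faulty step. If neither does, recheck the inputs by Qubit, since DNA or phenol can inflate absorbance readings despite a good RIN.

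Rehearse on spare RNA, then repeat only the animals that fell short, keeping every fraction. If any remain low, recapture from the supernatant and pool with the first prep, provided both are intact.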